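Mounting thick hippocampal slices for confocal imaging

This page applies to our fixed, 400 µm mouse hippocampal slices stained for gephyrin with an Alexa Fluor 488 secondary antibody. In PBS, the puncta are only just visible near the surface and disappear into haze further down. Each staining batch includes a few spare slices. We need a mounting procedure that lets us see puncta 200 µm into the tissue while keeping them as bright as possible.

Start with OPTIClear. Standard RIMS contains roughly 80-88% w/v iohexol (Histodenz), which dims xanthene dyes such as Alexa Fluor 488, and more iohexol means less signal. OPTIClear reaches a refractive index of 1.47-1.48 with only 32%, so the dimming is smaller, though still present.

1. Dissolve 2.0 g N-methylglucamine, 2.05 mL 2,2'-thiodiethanol (TDE) and 3.2 g iohexol in a little water. TDE matches lipid-rich compartments, and N-methylglucamine helps the medium enter dense protein.
2. Adjust to pH 7-8 with hydrochloric acid, because the mixture starts alkaline, and bring it to 10 mL.
3. Image spare slices in PBS, equilibrate each in one candidate medium, and reimage the same puncta with identical settings. The advantage for sparse puncta is extrapolated from dyes and human brain tissue, so it needs checking here.
4. Calculate retention as (signal − background in medium) / (signal − background in PBS). Use surface puncta, since improved transparency can hide dimming further down.
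5. Compare signal against background at 200 µm, and repeat after your expected wait for the microscope. Adopt the brightest medium that reaches this depth.
6. For OPTIClear, incubate washed slices in at least three times their volume at 37 °C with gentle agitation. Six hours normally allows full equilibration. Keep the medium and time the same across the batch so that slices are comparable.
7. Mount in the incubation solution to preserve the index match, and image promptly.
8. Return slices to PBS, because signal declines during long storage in the medium.

Do not count on an antifade to rescue RIMS, since the loss does not appear to come from faster bleaching. For unstained batches, consider Alexa Fluor 647, which is not a xanthene and avoids much autofluorescence.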